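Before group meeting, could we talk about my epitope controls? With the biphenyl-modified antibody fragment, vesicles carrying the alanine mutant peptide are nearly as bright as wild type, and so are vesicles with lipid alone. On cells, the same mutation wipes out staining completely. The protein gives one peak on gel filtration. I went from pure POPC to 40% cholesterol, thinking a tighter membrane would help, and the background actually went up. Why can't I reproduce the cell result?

Most likely the biphenyl is driving the fragment into the bilayer. Bright lipid-only vesicles show that most of the signal is independent of peptide, masking the mutation's effect. One gel filtration peak does not exclude this. Cells are probably shielded by their glycocalyx, which vesicles lack. Cholesterol can worsen sticking, probably because its small headgroup exposes hydrophobic sites.

Keep your lipids and mimic that coat with DSPE-PEG2000. Titrate 0 to 5 mol% in lipid-only vesicles and take the lowest level giving background signal, perhaps 3%, though your conjugate may differ. Then repeat all three vesicle types. Only wild type should stay bright. Include wild-type peptide in POPC with 5% PEG-lipid as a positive control, since cholesterol-rich bilayers can hide membrane-proximal epitopes.

If background remains, use your cell staining buffer with 0.1 to 1% BSA, osmotically matched, and titrate the fragment down in threefold steps, with the detector unsaturated.

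The fluorophore is the next suspect, especially if it is hydrophobic. The quickest test is the same fragment and dye without biphenyl on lipid-only vesicles. If the background disappears, the biphenyl is responsible. If it persists, try a more hydrophilic dye. Should wild type fade along with the controls, check peptide incorporation and accessibility with a known antibody, then fall back on immobilised peptides in an ELISA.

At group meeting, I would say that the cells support epitope-dependent binding, while membrane binding dominates on bare vesicles, so PEG-coated ones are the next test.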